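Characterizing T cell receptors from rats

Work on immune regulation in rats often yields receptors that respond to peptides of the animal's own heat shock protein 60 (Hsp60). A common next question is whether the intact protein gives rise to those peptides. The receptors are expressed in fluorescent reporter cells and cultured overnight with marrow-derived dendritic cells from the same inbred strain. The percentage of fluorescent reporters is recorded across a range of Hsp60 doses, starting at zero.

A dose of zero describes only what was pipetted. Every dendritic cell makes Hsp60, and some of its peptides may reach class II molecules. A high, flat dose curve can therefore belong to a truly self-reactive receptor, although normalizing to the zero dose makes it look unresponsive.

Prepare the zero-dose and loaded wells in pairs, one with class II-blocking antibody and one with isotype, starting at 10 µg/mL. Repeat the series with blood monocytes or mononuclear cells from the same strain. For each presenter, subtract the blocked zero-dose reading from its isotype partner, and separately subtract zero-dose from loaded readings. Compare both differences with replicate spread and an unrelated receptor.

When blockade removes a high starting signal, retain the receptor. The less potent blood cells may still reveal its dependence on dose. Fluorescence in reporters cultured alone instead points to tonic activity.

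How commonly self-presentation flattens these curves is not established, and a cross-reactive peptide could do likewise. Check whether reducing Hsp60 expression in the presenters lowers the starting signal.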